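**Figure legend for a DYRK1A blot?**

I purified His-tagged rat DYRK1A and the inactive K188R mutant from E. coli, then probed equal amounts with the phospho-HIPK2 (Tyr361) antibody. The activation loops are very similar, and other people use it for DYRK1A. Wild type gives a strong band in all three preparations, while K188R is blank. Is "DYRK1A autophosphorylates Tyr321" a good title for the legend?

**Best answer**

The usual reasoning is that a band missing from the dead kinase belongs to the advertised residue, but K188R loses autophosphorylation everywhere. An antibody binding other phosphotyrosines would give your exact pattern. This one still detects bacterially expressed DYRK1A-Y321F, so similarity, precedent and repeats cannot justify your title.

For now, write: "The phospho-HIPK2 (Tyr361) antibody detected wild type but not K188R at equal loading, indicating tyrosine autophosphorylation. The blot does not identify the residue." Cite the independent mapping of Tyr321 separately.

To go further, express Y321F alongside both proteins, and test candidate antibodies beside a general phosphotyrosine antibody. Divide each signal by total DYRK1A, taking K188R as background. An antibody passes if it loses its band on Y321F while that mutant still autophosphorylates elsewhere. If the band remains, the antibody is not site-specific. Don't subtract that band from wild type, because the mutation can change activity, and the off-site share in wild type is unknown. If the controls are ambiguous and you need the residue, use tandem mass spectrometry.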